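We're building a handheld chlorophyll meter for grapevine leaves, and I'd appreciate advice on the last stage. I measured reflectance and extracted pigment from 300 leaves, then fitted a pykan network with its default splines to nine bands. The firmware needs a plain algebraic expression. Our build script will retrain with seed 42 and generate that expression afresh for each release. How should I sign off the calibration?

Freeze a validated expression in the firmware. Turning splines into algebra can succeed on one build and fail badly on the next, even with seed 42 and matching network scores.

Better still, remove that step by training with Chebyshev, power or Gaussian radial edges, so the network is itself the expression, though possibly a longer one. Pick the basis by cross-validation and seed before creating the weights. Rescale bands to [−1, 1] from training limits, clipping and flagging excursions. Before signing off, confirm that reruns agree and measure accuracy on untouched leaves.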